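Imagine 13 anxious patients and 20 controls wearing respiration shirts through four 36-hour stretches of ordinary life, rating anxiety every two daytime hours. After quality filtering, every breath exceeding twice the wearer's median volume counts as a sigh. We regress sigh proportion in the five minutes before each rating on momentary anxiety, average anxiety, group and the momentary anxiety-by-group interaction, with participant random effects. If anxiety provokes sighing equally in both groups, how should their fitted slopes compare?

Equal effects on sighing give equal slopes only if the other large breaths you count relate to anxiety similarly in both groups. Your rule captures any breath above twice the wearer's median, and that median will largely reflect sitting and sleeping. Brisk walking, stairs, laughter and some speech can all cross it. These are real breaths, so quality filtering won't reliably remove them.

The contamination could easily exceed your signal. Roughly, five quiet minutes contain 75 breaths and one or two sighs, with an anxiety point perhaps adding a fraction of a sigh. An active window might contain 20 qualifying breaths. If such windows became just one percentage point more common per anxiety point, that would add about 0.2 apparent sighs, comparable to the effect you want.

Nor is this likely to cancel between groups. Controls might feel anxious mainly when rushing or speaking, while patients might also worry sitting still, or avoid company. Random effects and average anxiety account for stable personal differences, but leave these momentary links intact.

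So the fitted slopes need not match, even with identical true responses. The group whose anxiety coincides more with movement or talking should look steeper, and the other could look flat. Steeper controls are plausible, but the design doesn't fix the direction. Before interpreting the interaction, redefine sighs as isolated large breaths against a local baseline, and refit using stationary, speech-free windows, identified by accelerometry and context reports if available. There you should expect similar positive slopes and an interaction near zero.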